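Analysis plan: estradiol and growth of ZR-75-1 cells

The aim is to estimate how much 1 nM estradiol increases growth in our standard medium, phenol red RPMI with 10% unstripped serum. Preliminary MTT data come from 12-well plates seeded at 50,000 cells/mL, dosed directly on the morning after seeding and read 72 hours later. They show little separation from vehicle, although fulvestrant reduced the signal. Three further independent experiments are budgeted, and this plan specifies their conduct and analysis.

The preliminary cultures spent the whole assay in their seeding medium, at a fairly high density. Under those conditions, secreted factors can accumulate, support growth and suppress the estradiol response. We will therefore not interpret the flat result as receptor saturation. Serum at 10% contributes only about 7 pM estradiol, phenol red has little effect, and inhibition by fulvestrant does not prove that the receptor was fully occupied.

The primary condition will be sparse seeding with complete daily replacement. We will not pursue higher doses, repeated spikes or larger volumes, because none removes the conditioned medium.

1. Cells will be seeded at 10,000 and 50,000 cells/mL and allowed to attach overnight.
2. Treatment medium will be made fresh and warm, with 5 µL of 1 µM estradiol per 5 mL. Vehicle medium will contain equal solvent.
3. Essentially all seeding medium will be withdrawn, a few wells at a time, and 1 mL of treatment or vehicle medium immediately added down the wall.
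4. This exchange will recur every 24 hours. Comparison wells at both densities will remain unchanged after initial treatment.
5. Separate plates will be read at 48 and 72 hours. The response will be (treated − blank)/(vehicle − blank), with the vehicle matched for density, schedule and day. We will report its mean and confidence interval across independent experiments.
6. Wells will be inspected for confluence and aspiration damage. Slower vehicle growth is expected with replacement and will not itself justify exclusion.
7. Parallel cell counts will check that MTT differences reflect cell number.

We will adopt the condition that sustains a response in subconfluent cultures. Because the method rests on one laboratory's work with few lines, we assume no particular gain. Fulvestrant will be assessed separately, as sparse seeding and replacement weaken its inhibition.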